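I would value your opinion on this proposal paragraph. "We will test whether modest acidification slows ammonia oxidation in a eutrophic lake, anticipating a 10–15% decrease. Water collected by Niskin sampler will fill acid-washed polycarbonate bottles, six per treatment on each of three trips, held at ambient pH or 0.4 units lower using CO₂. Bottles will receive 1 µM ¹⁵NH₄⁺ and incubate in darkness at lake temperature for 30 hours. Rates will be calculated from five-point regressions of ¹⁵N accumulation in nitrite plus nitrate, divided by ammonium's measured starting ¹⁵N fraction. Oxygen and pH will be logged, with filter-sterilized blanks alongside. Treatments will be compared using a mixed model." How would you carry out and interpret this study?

Accumulation of ¹⁵N in nitrite and nitrate depends on both the oxidation rate and the labelled fraction of the ammonium being oxidized. Dividing by the starting fraction assumes that this fraction holds for 30 hours. In eutrophic water, decomposition and grazing keep releasing unlabelled ammonium in darkness, and a small pool can turn over within hours.

Equal dilution in both treatments would lower absolute rates while largely preserving their ratio. However, acidification could alter regeneration, or alter uptake and hence the size of the pool being diluted. As a rough illustration, if enrichment averaged 70% of its starting value in controls and 60% in acidified bottles, identical oxidation rates would appear to differ by about 14%. That matches the anticipated effect, and the opposite imbalance could conceal real inhibition. Sterile blanks lack biological regeneration, and five points can look acceptably straight despite appreciable dilution.

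Other concerns carry less weight. Measuring nitrite and nitrate together prevents a change in nitrite oxidation from masquerading as a change in ammonia oxidation. Darkness and available ammonium should limit assimilation of the products, while logging will reveal pH drift or oxygen low enough to favour denitrification. The tracer may stimulate oxidation if ammonium is scarce, but both treatments receive the same addition. Reduced free ammonia at lower pH is part of the mechanism under test.

The study should proceed with one change: measure ammonium concentration and ¹⁵N fraction at every time point, and regress product ¹⁵N against each bottle's time-integrated enrichment. Some dilution is very likely, although whether it differs between treatments is uncertain. A decrease that survives this correction would reasonably support slower ammonia oxidation under CO₂ acidification, whereas one that disappears would point to altered ammonium cycling.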